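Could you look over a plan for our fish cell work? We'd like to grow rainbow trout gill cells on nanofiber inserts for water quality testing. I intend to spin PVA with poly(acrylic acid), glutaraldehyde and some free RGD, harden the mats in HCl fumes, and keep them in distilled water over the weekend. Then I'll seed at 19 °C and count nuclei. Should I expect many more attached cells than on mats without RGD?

I wouldn't expect much lasting advantage on that schedule. RGD blended into this material washes out over roughly a day in water, and you are giving it a weekend. The mats will look unharmed, but the likely outcome is cells that gather in clumps or lift away. Here is what I would do.

First, move the freshly cured mats directly to 1 M NaOH and leave them for 12 hours at room temperature. For reasons not yet understood, this keeps the peptide in place without a coupling step. Afterward, rinse in your culture medium until it stays at its usual pH.

Second, confirm the benefit in gill cells, since success with several cell types doesn't guarantee it for yours. Prepare RGD and plain mats, each soaked for 12 hours in either NaOH or water and rinsed to the same pH. Allow a few hours for attachment, then shake at 50 rpm for 10 minutes before counting nuclei. Without shaking, the groups may look alike.

If the alkali-treated RGD mats keep more cells than both alkali-treated plain mats and water-soaked RGD mats, make your inserts that way.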